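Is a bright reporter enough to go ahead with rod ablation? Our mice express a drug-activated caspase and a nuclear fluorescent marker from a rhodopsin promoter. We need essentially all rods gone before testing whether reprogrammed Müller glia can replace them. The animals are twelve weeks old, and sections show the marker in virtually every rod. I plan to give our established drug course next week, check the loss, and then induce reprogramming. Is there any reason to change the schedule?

Your mice are twelve weeks old, and mouse retinas finish producing rods within roughly the first two weeks after birth. You can keep your schedule.

Brightness can mislead when a tissue is still proliferating as part of development. In the early larval zebrafish pancreas, for example, some acinar cells escape ablation, probably by switching on the transgene after the drug has gone. They then multiply and obscure regeneration from other sources. In that setting you would use EdU to find when proliferation drops and treat afterward. Your rods are mature and postmitotic, with no immature cohort following them, so an age series or a delay would gain you nothing.

Give the established course and allow time for dead cells to clear. Count intact marked nuclei in matched retinal regions, and divide by the count in vehicle-treated littermates to get the surviving fraction. Confirm the loss with rod transcript qPCR, then induce reprogramming. Keep an ablated group without reprogramming, and use a permanent glial lineage label to identify the source of any new rods.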